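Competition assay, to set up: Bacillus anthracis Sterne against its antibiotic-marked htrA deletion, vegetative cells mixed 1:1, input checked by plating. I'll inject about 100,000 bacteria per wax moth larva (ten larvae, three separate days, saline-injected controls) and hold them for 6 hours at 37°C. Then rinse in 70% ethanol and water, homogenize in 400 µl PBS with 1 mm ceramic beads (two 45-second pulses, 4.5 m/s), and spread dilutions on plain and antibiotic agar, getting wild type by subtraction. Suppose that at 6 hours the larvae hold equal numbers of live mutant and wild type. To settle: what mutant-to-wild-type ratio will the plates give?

The plates will reflect the larval ratio provided both strains survive recovery about equally well. An htrA deletion is stress-sensitive, so could processing kill it selectively? The ethanol only touches the cuticle and is rinsed off before the larva is opened. Beads of 1 mm break up tissue but are inefficient at lysing bacteria, which usually takes beads around 0.1 mm and harder beating. Two 45-second pulses at this speed should give only brief, modest warming. None of that is likely to separate the strains appreciably.

Both strains then form colonies on plain agar, and only the mutant grows on antibiotic agar, with the plated input providing the reference for marker recovery. If a dilution gives 200 colonies on plain agar, it should give about 100 on antibiotic, leaving 100 wild type by subtraction. Subtraction adds scatter to individual larvae, so I'll summarize log ratios across larvae and days.

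The plates should give a mutant-to-wild-type ratio of about 1:1, a competitive index near 1.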